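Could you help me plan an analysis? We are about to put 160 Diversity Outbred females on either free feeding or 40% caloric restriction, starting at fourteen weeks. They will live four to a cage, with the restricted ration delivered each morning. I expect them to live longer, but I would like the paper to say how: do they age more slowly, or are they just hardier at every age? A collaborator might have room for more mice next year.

Take your collaborator's space, because the second cohort matters more than any refinement of the first. The standard answer would come from Gompertz fits, with a flatter slope meaning slower aging and a lower baseline meaning hardiness. But in diverse females, cohorts with different food, caging and mealtimes can show the same benefit from restriction, around half the hazard, and divide it very differently. Strong significance in yours would not protect you.

Make Kaplan–Meier curves and a cage-clustered Cox hazard ratio your main results. Fit each arm from fourteen weeks and overlay its binned log hazards. I would also try delaying entry past the first 5–10% of deaths and, separately, censoring once 90–95% have died. If the fit or interpretation fails, show curves and age-specific hazard ratios. Otherwise, tabulate both parameters and intervals as specific to your cohort.

Start the collaborator's mice at fourteen weeks too, and test treatment-by-cohort differences in slope and baseline directly. Even copying your protocol is not known to guarantee agreement. Write the first paper about extended survival, and reserve the "how" for a pattern that returns, naming the husbandry under which it does.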